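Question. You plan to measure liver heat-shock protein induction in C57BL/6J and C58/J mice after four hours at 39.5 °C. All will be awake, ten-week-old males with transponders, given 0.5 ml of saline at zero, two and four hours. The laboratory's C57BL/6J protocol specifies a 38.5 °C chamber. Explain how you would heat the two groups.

Model answer. Dehydration is the obvious concern, but the saline already provides for it. More important is that a value established in one kind of animal is the only guide for another, and such values build in the first kind's physiology. Adult landmarks similarly place the polarity reversal of slow brain waves too shallow in young rats, whose synaptic currents are immature.

Here the built-in quantity is the 1 °C by which C57BL/6J exceed the air. Reusing it underestimates C58/J body temperature, so extra heating could be misread as a stronger heat-shock response.

C58/J pass 40 °C at 38.5 °C and need only about 33.5 °C, despite their lower resting temperature. I would pilot three at 33.5 °C, taking five-minute readings and adding 0.5–1 °C only after a plateau below target. Any mouse distressed or at 40.5 °C would be removed and cooled. I would then heat the strains separately, match them at 39.5 ± 0.5 °C, and report both settings.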